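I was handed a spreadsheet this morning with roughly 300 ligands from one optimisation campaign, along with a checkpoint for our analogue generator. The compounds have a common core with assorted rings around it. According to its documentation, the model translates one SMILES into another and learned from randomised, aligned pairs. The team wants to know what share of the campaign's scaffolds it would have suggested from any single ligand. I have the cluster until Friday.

My first impulse is to paste in the SMILES column, but what would the model keep? Its training pairs often open alike, and it writes left to right, so it probably preserves whatever comes first. In these strings that will often be a substituent. Random roots would just scatter the starting point over the molecule. I need the core at the front, which could multiply sampled recall a few times over, so input preparation gets most of my attention.

I'll define a core query and match it in each ligand. Then I'll shuffle repeatedly with RenumberAtoms in RDKit, export with canonical=False, and look up where the matched atoms fall in _smilesAtomOutputOrder, taking care to track the renumbering. Could I simply root on a core atom? No, the traversal might exit after a bond or two. I want strings that open with the whole core or, where branching prevents that, get through it soonest. I'll take one per ligand, since the benefit of using several is unknown.

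Having the checkpoint means I can also preload the opening core tokens into the decoder without retraining. I expect only a modest bonus. I must inspect each prefix for trapped substituents and closed-off positions, and leave it off if the team welcomes core changes.

I'll begin with multinomial sampling at temperature 1.2, pruning unsalvageable partial strings, and draw 5,000 per ligand. Recall may still be climbing there.

For scoring, I'll remove the input's own Bemis–Murcko scaffold from the known set and calculate what fraction of the remainder appears, counting each once. The average answers the team's question. Pooled recovery goes in its own column.

The mechanism is an inference with little evidence behind it, so a small pilot comes first. It will cross canonical, random-root, core-first and forced-prefix inputs with sampling and beam search at the real budget. Both core retention and recall must rise.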